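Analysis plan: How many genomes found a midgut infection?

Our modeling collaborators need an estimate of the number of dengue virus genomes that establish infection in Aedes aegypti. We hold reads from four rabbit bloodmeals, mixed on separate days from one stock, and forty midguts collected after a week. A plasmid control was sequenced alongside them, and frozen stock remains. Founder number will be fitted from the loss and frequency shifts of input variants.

A fit made directly from these variant tables could give too few founders. Bloodmeal RNA can carry rare G>U errors, probably because oxidized guanine pairs with adenine during copying. The model would treat each as a real variant that failed to reach the midgut. Such errors can survive quality, mate-overlap and strand-bias filters, and replicates from one batch can share them. We will therefore establish the input before fitting anything.

1. We will call variants separately in every sample at matched depth. We will avoid a blanket 2% cutoff, since most real input variants may lie below 1%. The plasmid will estimate background error, but it never touched blood and cannot clear the meals.
2. We will count all twelve substitution types in genome orientation, separating G>U from C>A. Each X>Y rate will be the Y bases observed at consensus X sites divided by total depth at those sites.
3. We will compare the four meals with each other and with the midguts, and plot variants by position, colored by type. This step determines what follows. Scattered, rare G>U enriched only in meals suggests damage, whereas an excess everywhere suggests a shared cause such as library preparation. Comparable spectra require no correction.
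4. For any affected meal, we will substitute an unaffected one or sequence the frozen stock. If neither is usable, we will exclude G>U within the frequency range showing the excess from both meals and midguts, marking those calls as uncertain.
5. We will recompute every diversity measure with and without G>U, including those based on raw counts. Per-site nucleotide diversity will be 1 − Σp², where p is each allele's frequency. The meals should agree better after removal.
6. We will then fit founder number and send our collaborators estimates with and without G>U.

The oxidation explanation is untested and rests on few samples, so our own spectra will govern any filtering.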